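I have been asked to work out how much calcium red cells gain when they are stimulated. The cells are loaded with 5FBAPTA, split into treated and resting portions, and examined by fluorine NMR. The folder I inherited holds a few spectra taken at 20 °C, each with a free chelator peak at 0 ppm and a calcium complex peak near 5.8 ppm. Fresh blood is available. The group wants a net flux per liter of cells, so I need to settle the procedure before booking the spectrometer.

Ordinarily I would integrate those two peaks and take the bound share, but that would undercount the calcium. Red cells contain a third species, apparently the calcium complex attached to protein, probably hemoglobin. At 20 °C its signal spreads into the baseline, so these tidy spectra cannot reassure me. Because the missing chelator carries calcium, it does not cancel out of the ratio. I could lose about a third of the chelated calcium.

What matters most is to make that signal visible and count it as bound. My plan is as follows.

1. I will treat the cells with carbon monoxide to make hemoglobin diamagnetic, then load about 4 mmol of ester per liter of cells for 100 minutes at 37 °C.
2. I will take a starting sample and incubate the treated and resting portions side by side.
3. I will remove any gel and wash in calcium-free saline. Otherwise leaked chelator will interfere near 5.5 ppm, and outside calcium will bind chelator once the cells break.
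4. I will lyse by freezing and thawing, then record fully relaxed spectra at 37 °C.
5. I will fit the free area F, the bound area B and the broad area P near 7.3 ppm, making sure baseline correction does not erase P.
6. I will spike the lysate with a known amount of the chelator's potassium salt to obtain C, the total chelator per liter of cells.
7. I will calculate chelated calcium as C × (B + P)/(F + B + P), subtract the starting value, divide by time and compare with the controls. This leaves out calcium pumped back out.

The assignment is indirect and the one-third figure is rough, so I must measure P myself. I will check that three peaks account for the load, that ionophore-driven calcium entry enlarges P, and what one lysate loses at 20 °C. The inherited spectra give only probable lower bounds on the bound fraction.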